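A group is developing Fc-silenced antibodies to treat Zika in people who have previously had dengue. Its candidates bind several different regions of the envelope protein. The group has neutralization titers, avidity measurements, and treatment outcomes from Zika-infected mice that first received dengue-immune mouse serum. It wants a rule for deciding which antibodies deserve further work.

The customary rule keeps strong neutralizers that rescue the mice, but it treats protection as a property of the candidate alone. Consider how the outcome arises.

Serum antibodies coat virions and deliver them to Fc receptors. A silenced candidate can interfere by neutralizing virus or by competing with that coating. Competition depends on where both parties bind, so changing from a mouse repertoire to a human one can change the winner. Neutralization and avidity assays omit the competitor entirely.

It follows that the measurement must contain human dengue-immune serum. Find each donor's peak enhancing dilution on K562 cells, incubate virus with that dilution, add candidate, and then add cells. At 48 hours, let S be the percentage infected with serum alone and C the percentage with serum plus candidate. The fraction of infection remaining is R = C/S, and it belongs to that particular pairing.

In dengue, R below roughly 0.5 at 1,000 ng/mL tentatively indicates protection. Applying this to Zika is an extrapolation, so compare R with outcomes in mice given those same human sera before discarding anything.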